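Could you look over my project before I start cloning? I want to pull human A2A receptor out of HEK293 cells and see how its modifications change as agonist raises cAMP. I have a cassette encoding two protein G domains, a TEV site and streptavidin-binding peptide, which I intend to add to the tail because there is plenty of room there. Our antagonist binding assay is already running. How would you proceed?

Put the cassette on the N-terminus, in the order you listed, followed by the full receptor. That end tolerates it, although it is short and has no signal peptide. On the tail, however roomy, expect about twentyfold lower agonist potency for cAMP with unchanged antagonist affinity, so your assay would falsely reassure you.

Use binding to match roughly three clones to untagged lines by expression, then measure cAMP over the whole CGS21680 range. Start purifying once the maxima agree and the tagged-to-untagged EC50 ratio is near one, allowing for clonal differences.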